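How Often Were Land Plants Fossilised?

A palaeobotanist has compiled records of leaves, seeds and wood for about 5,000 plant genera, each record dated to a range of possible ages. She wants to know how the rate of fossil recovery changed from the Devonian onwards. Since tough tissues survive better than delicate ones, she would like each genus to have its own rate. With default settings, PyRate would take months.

Thousands of taxa can require Gibbs sampling, which may converge falsely when combined with Gamma preservation heterogeneity (-mG). Every age-randomised replicate looks settled, yet their preservation rates differ greatly, so no single run can be trusted. She should therefore use Gibbs sampling without -mG, which closely matches standard Metropolis-Hastings estimates, and state that differences among genera are ignored. The failure is known from some large marine datasets, and its frequency elsewhere is uncertain. To check her own results, she should overlay ten replicates' rates, bin by bin, before pooling them.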